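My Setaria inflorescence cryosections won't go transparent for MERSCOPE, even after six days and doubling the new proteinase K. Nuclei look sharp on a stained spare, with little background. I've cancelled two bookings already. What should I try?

They may well be ready to image. Grass inflorescence sections can give good data without ever turning transparent, probably because proteinase K can't remove cell walls or silica. Sharp nuclei and low background are better guides, so I'd stop clearing and run one slide.

On the run day, check that slide's autofluorescence before staining, including the red and far-red channels. Photobleach for about three hours if it glows, then stain and confirm sharp nuclei.

Next batch, start with one day of normal-strength proteinase K at 47 °C, then hold in enzyme-free clearing buffer at 37 °C for one to four days until your booking.

Judge the run by transcripts per cell and blank barcode rate, expecting some background over bristles and glumes. If haze does obscure spots, try thinner sections or a mild wall digestion. If counts are low on a clean background, check RNA quality instead.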